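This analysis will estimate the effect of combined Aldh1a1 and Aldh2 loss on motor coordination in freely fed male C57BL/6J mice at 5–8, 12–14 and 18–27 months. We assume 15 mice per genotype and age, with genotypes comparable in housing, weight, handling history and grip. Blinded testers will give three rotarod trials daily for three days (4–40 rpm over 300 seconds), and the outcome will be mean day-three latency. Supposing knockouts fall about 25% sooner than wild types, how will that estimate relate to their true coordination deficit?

Consider the trial as the mouse meets it. He is lifted from a cage where he has been feeding freely, placed on a slowly turning rod, and made to step faster until he cannot keep up. A heavier or weaker mouse could fall early with normal coordination, but a 25% gap would need a substantial difference in weight or grip, and your genotypes are comparable in both.

He then waits and runs twice more. Could a knockout tire or become metabolically unwell along the way? Each run lasts at most five minutes, much of it at walking pace, and he faces neither fasting nor an ethanol challenge to expose his poor aldehyde clearance acutely. With ordinary rests, fatigue should contribute little. The chronic effects of enzyme loss on his dopamine neurons persist through handling and waiting, so he is still in the state you want to measure.

By day three he has had six practice runs, and the apparatus is familiar. Slower learning could account for some of the remaining gap, but to explain most of it, knockouts would have to be still catching up after wild types had levelled off. Most improvement usually comes early, and your daily latencies will show whether the gap is closing.

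Your estimate should therefore be a fair measure of the true deficit in practised motor coordination at each age, with no reason to expect substantial inflation or masking. Report it as a 25% reduction in latency, since the percentage depends on the scale. For illustration, falling at 150 seconds instead of 200 means failing at 22 rpm instead of 28.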